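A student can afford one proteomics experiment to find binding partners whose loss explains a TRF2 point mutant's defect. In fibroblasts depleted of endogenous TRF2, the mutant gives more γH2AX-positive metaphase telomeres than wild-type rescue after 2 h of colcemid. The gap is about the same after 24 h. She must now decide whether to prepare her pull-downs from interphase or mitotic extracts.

**1. Most people would subtract the 2 h counts from the 24 h counts and choose interphase extracts. What does this assume?**

It assumes that mitotic deprotection takes about four hours to begin, so earlier foci must be inherited. A single TRF2 substitution can apparently shorten that wait. Her whole early gap could be mitotic, and she could spend her budget on the wrong phase.

**2. What should she measure before committing?**

She should count damaged telomeres in untreated interphase nuclei, about 45 per line in each of three replicates. After confirming that knockdown raises this count and wild-type rescue lowers it, she calculates mutant minus wild-type rescue separately for nuclei and for each arrest.

**3. How does that decide the extract?**

Normal nuclei with raised 2 h spreads indicate accelerated mitotic deprotection and favour mitotic extracts. Raised nuclear counts justify interphase extracts, although they do not exclude an additional mitotic defect. Because unstaged nuclei can conceal a short late-G2 failure, scoring G2 cells is worthwhile before so costly a choice.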